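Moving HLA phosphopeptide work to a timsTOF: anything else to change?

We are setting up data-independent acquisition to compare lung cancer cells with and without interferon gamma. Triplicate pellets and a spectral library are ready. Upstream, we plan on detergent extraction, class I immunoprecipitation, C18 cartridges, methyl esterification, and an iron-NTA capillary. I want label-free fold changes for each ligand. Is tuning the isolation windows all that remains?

Run as written, your experiment could report differences in contamination as interferon responses and miss polar ligands in both groups. C18 holds very hydrophilic peptides poorly but delivers detergents and polymers to the spray, where they suppress peptide ions. Mobility separation and isolation windows act after ionization, too late to help.

Switch to hydrophilic interaction (HILIC) cleanup. For each sample, equilibrate a rinsed 10 µL polyhydroxyethyl aspartamide tip with 20 mM ammonium formate (pH 3) in 90% acetonitrile. Reconstitute your peptides with 10 µL of 200 mM ammonium formate and dilute with 90 µL acetonitrile. Spin through at 350 × g, follow with 100 µL of the equilibration mix, and pool two 100 µL elutions of 50% acetonitrile/0.2% acetic acid.

Keep DNA from jamming the iron capillary by extracting with 100 U/mL Benzonase and 2 mM MgCl₂. Also set a 15-minute timer for each of two esterifications, as prolonged exposure generates unwanted products.

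How much you gain is uncertain, because the evidence is sparse and cleaner preparations may improve little. Process a spare eluate both ways and examine polymer ladders and spiked phosphopeptide signals.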